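Squeeze the porous crystal ZIF-4 with nitrogen at a thousand atmospheres, and it may come back changed. The gas is meant only to transmit pressure, yet the crystal's structural transition shifts and its heat signal shrinks. Some powder turns dense and inactive, while trapped gas probably disables more.

Biochemists meet something similar in phosphate, their everyday means of holding pH. It makes certain copper enzymes that break down polysaccharides slower to switch on and quicker to fail, even when initial rates look normal. The mechanisms differ, but each time the surrounding medium becomes a participant.

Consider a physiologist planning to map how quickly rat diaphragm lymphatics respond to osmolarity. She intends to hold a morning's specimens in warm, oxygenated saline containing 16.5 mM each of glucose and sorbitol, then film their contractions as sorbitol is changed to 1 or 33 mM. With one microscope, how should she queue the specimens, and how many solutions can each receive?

Her schedule assumes that samples can soak in an abundant additive without consequence. Yet interactions too faint to matter in traces can dominate in bulk. Sorbitol is her nitrogen or phosphate, and the contraction rate is her vulnerable signal. The vessels would reach the microscope with an unsound baseline, and changing the dose would probably enlarge the responses she attributes to osmolarity.

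In this tissue, her starting dose of sorbitol lowers frequency by roughly 20% within ten minutes. Mannitol at that dose preserves it, but dependably for only about twenty minutes, including time in the queue. She should first compare her glucose levels with 5 mM, since 23 mM suppresses some mouse lymphatics, and validate mannitol at a non-suppressive level. Then she should stagger the dissections and equilibrate each specimen in glucose-only solution. Once under the microscope, it gets five minutes in 16.5 mM mannitol and fifteen in just one of 1, 16.5 or 33 mM.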